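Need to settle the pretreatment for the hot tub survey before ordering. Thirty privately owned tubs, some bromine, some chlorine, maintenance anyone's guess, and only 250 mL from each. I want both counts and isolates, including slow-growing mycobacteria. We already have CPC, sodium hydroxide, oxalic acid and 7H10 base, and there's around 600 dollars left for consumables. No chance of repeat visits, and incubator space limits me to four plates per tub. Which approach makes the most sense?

Use 0.005% CPC for 30 minutes at room temperature. It generally spares slow growers such as M. avium better than sodium hydroxide or oxalic acid.

Collect into thiosulfate, which quenches both bromine and chlorine, then split each sample across four 0.45 µm membranes, rinsing after filtration:

- Filter 1, 10 and 100 mL after CPC treatment to cover a wide count range.
- Filter another 100 mL after 0.04% CPC for 30 minutes and plate with PANTA antibiotics as insurance against Pseudomonas overgrowth, treating that count as a minimum.

Incubate on 7H10 with glycerol and OADC, bagged, at 35 to 37 °C, reading weekly for eight weeks. Refrigerate the leftover water and check plates on day three, so you can replace overgrown ones using oxalic acid treatment.

Neglected tubs may yield mostly other organisms, even after 0.04% CPC. Acid-fast stain each colony type from every tub and count only the positive types.

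Spend the money on OADC (about 400 mL), 150 membranes, stain, PANTA and cycloheximide for moulds, and rehearse with spiked water first.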